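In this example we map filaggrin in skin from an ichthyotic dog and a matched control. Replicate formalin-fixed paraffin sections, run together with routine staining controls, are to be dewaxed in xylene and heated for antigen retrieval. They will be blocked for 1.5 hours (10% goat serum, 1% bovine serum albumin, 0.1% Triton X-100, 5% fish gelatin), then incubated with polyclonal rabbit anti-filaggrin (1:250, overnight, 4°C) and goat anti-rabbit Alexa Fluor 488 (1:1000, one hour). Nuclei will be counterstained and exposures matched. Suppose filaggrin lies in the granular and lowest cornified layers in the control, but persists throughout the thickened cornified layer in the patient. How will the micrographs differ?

I picture a filaggrin molecule in the biopsy. In life it is stored as profilaggrin in keratohyalin granules, cut free as the cell cornifies, bound to keratin and eventually degraded to amino acids. That breakdown takes days, so a short wait before fixation changes little. Formalin then stops the proteases and crosslinks it in place. Xylene removes the surrounding lipids, heating reopens its epitopes, and it stays tethered through blocking and the cold overnight incubation. It should still be in its original layer when imaged.

Could it be present but hidden inside a tough corneocyte? To erase the difference, masking would have to silence nearly all the filaggrin in the patient's upper layers. But sectioning cuts the cells open, retrieval loosens crosslinks, and a polyclonal antibody has several epitopes to find. I might see uneven intensity, but wholesale loss is unlikely. Loose surface scale may also detach, though enough of a thickened layer should remain to show the pattern.

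Could the surrounding keratin imitate it? Cornified material autofluoresces in green and can bind antibodies nonspecifically, and the patient has more of it. That background would have to rival the staining of a very abundant protein, which is unlikely after this thorough block. A routine negative control at the same exposure would show its level, as would the control dog's upper cornified layer.

So I expect the control to show a narrow green band along the granular layer and the base of the cornified layer, granular in the living cells and fading to background towards the surface. The patient should show a much broader band, running from the granular layer through the whole thickened cornified layer, well above the last counterstained nuclei and probably diffuse or layered in texture. The clear difference will be how far outward the signal extends, without each cell necessarily being brighter.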